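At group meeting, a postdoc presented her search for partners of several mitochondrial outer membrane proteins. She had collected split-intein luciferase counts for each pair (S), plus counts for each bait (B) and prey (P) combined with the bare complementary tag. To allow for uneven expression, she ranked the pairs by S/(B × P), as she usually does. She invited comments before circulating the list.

That ratio needs checking, because nonspecific light can increase far less than proportionally with B × P. Dividing then overcorrects, trading a bias toward abundant proteins for one toward scarce proteins, with little gain in accuracy.

She should rerun the panel with several dozen implausible pairings that span the same expression range. Regressing log S on log(B × P) for just those pairings gives the actual background line. She should then rank candidates by observed log S minus the line's prediction. In base ten, a difference of one means tenfold above background.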